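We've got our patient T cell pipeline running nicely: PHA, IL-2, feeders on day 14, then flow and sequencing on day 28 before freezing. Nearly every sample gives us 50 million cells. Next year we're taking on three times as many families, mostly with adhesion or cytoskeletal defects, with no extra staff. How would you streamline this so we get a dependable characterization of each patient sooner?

I'd move characterization to the day the blood arrives. By day 28 you are measuring the cells that grew best, and adhesion or cytoskeletal defects make that especially misleading. Revertant cells can take over in Wiskott-Aldrich syndrome or DOCK8 deficiency, so 50 million cells may hide the defect. In LFA-1 deficiency, rare revertant memory T cells can instead fail to divide with PHA or CD3/CD28 while deficient cells expand, so a negative line doesn't exclude mosaicism.

1. Extract DNA from 0.5 to 1 mL of whole blood on arrival, and send patient and parents together for exome or panel sequencing with copy number analysis.
2. Run one standard fresh flow panel with a healthy control, adding CD18, CD11a, WASp or DOCK8 as indicated. Look for bimodal staining, including rare positive memory T cells, and check neutrophils and platelet size, which a line cannot show.
3. Freeze uncultured PBMCs immediately, ideally in at least two vials. Sort and sequence suspected revertants directly from these, since they may not expand even after sorting.
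4. Grow lines in batches, only when functional work needs them. Use CD3/CD28 beads at one per cell with IL-2 at 100 IU/mL, which depends less on accessory cell contact, and freeze on days 10 to 14. Keep PHA and feeders for poor growers.
5. Compare each line's variant fraction and protein expression with the original sample before using it.

This gives you flow results within a day or two and starts sequencing four weeks earlier. Before scaling up, compare original and day 28 material from a few existing patients to see whether earlier results need revisiting.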